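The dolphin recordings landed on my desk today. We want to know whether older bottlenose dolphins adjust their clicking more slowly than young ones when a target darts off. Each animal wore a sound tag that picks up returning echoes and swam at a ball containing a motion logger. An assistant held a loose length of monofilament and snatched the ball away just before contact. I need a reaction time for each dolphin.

Most people would count from the logger's first spike, and I was tempted. But loose monofilament has to tighten and swivel the ball before it tows it, and a swivelling ball returns nearly the same echo. I could be adding something like 100 ms, perhaps as much as the reaction itself. Differences in slack might even pass for an age effect. Integrating the acceleration won't rescue me, since tilt mixes in gravity.

So I'll plot each click's echo envelope as a column, making an echogram of range against time. I'll keep trials where the ball's trace makes a sharp V and put zero at the tip. Latency is then the first 50 ms bin after zero in which the share of lengthening click intervals beats chance, estimated by swapping buzz-start-to-zero delays between trials. If responses appear at or before zero, I'll also report timing from the first slope change.

The logger gives me pull strength, as gravity-free RMS acceleration over 500 ms from the first transient. I should check that both age groups got similar pulls.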